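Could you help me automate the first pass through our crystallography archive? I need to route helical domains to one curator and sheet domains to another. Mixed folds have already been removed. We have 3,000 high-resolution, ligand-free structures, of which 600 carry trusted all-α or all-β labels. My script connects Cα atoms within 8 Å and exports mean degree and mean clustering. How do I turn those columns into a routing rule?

Rebuild the columns first, because at 8 Å the classes overlap heavily and many domains would reach the wrong desk. The same averages become informative near 5.5 Å, probably because helices still close triangles there while sheets close few.

1. Regenerate the labelled networks from 5.0 to 8.5 Å, using 0.1 Å steps below 6 Å. Keep links between sequence neighbours.
2. Compute k = 2E/N for E links and N residues. Obtain C by averaging 2t/[d(d−1)] over residues, where d counts a residue's neighbours and t counts links among them.
3. Reserve some entire families. On the rest, fit a logistic regression on k and C at every distance and select the best by cross-validation.
4. Check each class's accuracy on the reserved families, then route the archive using that distance and model.

Record how wide the working range is. Do not let anyone round the setting down to 5.0 Å, where little except the backbone remains and the rule breaks down. Keep screening out mixed folds, since they overlap both groups.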